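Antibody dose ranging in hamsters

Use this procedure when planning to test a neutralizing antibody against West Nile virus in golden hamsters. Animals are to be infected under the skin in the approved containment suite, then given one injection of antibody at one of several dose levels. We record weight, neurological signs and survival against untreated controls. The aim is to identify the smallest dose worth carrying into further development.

1. Reserve housing for about 100 days. In mice with some lyssavirus infections, one antibody dose can delay death until well after controls have died. That is a reason to check hamsters with another neurotropic virus, though they may behave differently.

2. Include an early and a later treatment time at each dose. Even the mouse findings vary by laboratory, so each regimen needs its own evidence.

3. Record weight and signs to the end, including in animals that look fully well. Stopping with the controls would hide any relapse.

4. Compare each group's survival at the last control death with its final survival. A drop shows how far the early count overstated the benefit.

5. Quantify brain viral RNA in animals that decline late. Record loads like those of sick controls as delayed disease, because a trace alone may be residual RNA.

6. Repeat with larger groups if earlier treatment performs worse, since the opposite is expected.

7. Advance the smallest dose that meets the project's survival target at the end of follow-up.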